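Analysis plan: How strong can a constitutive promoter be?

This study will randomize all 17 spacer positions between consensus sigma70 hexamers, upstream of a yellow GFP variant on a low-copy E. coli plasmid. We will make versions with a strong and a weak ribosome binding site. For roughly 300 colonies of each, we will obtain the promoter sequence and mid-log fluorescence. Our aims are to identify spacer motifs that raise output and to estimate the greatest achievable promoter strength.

Consensus boxes at 17 bp spacing make these promoters near-optimal, and they will be active during cloning. Such libraries yield mostly clones with the extended −10 motif. Because bright and dim clones are both enriched, comparing them cannot expose the bias. The effect is known for mVenus on p15A, so we will test our own construct. Its absence from promoterless and 15 bp libraries, on limited evidence, points to selection during cloning, but the cause is unknown.

We will first clone the same randomized pool with and without boxes, beside a 15 bp spacer library. The weak-translation version will get the same checks. Reducing reporter output about 30-fold through the ribosome binding site does not bring out stronger promoters, so a shared ceiling in promoter strength will not prove a true limit.

Next, we will compare colony counts from matched DNA amounts and one preparation of competent cells. The 17 bp libraries may yield several-fold fewer than the 15 bp library, although that figure is poorly supported and may partly reflect assembly efficiency.

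Most importantly, we will sequence clones from every library and compare motif frequencies at each position with the controls and with chance, which is one in sixteen for a two-base motif.

If yield and composition match the controls, heavy selection is unlikely and we will analyze normally. Skew in the promoterless pool will prompt a review of synthesis and cloning. Low yield alone will prompt a repeat assembly.

Skew confined to the near-optimal libraries will be treated as selection, even at normal yield, and enrichment will not count as evidence that a motif raises output. We may then try repressing transcription until measurement. That remedy is unproven, so we will accept it only if yield and composition approach the controls. Otherwise, we will report our highest value as the strongest recovered in that construct, a lower bound on the true maximum.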